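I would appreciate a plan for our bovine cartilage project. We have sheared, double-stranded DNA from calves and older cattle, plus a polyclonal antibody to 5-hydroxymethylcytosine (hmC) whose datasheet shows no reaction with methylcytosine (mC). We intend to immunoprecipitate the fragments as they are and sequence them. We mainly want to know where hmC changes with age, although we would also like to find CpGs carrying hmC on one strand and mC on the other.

Use separate preparations for those two aims. On duplex DNA, an antibody may bind hmC/mC and hmC/hmC while scarcely binding hmC/C, even when concentrated. An age-related change in the opposite strand's methylation could therefore pass for a change in hmC. The datasheet does not settle this, because mC can promote hmC recognition while attracting little binding alone.

Support for this preference is limited to one polyclonal and short synthetic DNA, and the mechanism is unknown, so begin by measuring your lot.

1. Make labelled single-CpG duplexes that are identical except for carrying hmC/C, hmC/mC, hmC/hmC, mC/mC or C/C. Anneal with excess unlabelled strand so that leftover labelled strand cannot imitate duplex binding.
2. Include single-stranded hmC DNA as a positive control, since some antibodies bind single strands but fail on duplexes.
3. Mix about 0.75 nM probe with antibody at 1:100 and 1:200 and a few micromolar nonspecific competitor duplex. Incubate overnight at 4°C, then run a cold native gel.
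4. Titrate the antibody and calculate fraction bound as shifted/(shifted + free). The decisive comparison is hmC/mC against hmC/C. A difference without appreciable mC/mC binding indicates partner dependence.
5. For your main survey, fully denature the cartilage DNA before immunoprecipitation and run IgG in parallel. This matters most, because it removes the partner effect, although it also erases pairing information.
6. For hmC/mC, capture native fragments with the engineered MECP2 methyl-CpG-binding domain carrying K109T, V122A and S134N. An antibody that also binds hmC/hmC cannot isolate this pairing. The domain favours it roughly tenfold over mC/mC, fiftyfold over hmC/hmC, and more than a hundredfold over hmC/C and mC/C.
7. Because mC/mC is abundant, repeat that capture on DNA treated with T4 β-glucosyltransferase, which blocks binding to hmC/mC. Genuine peaks should weaken or vanish. Treat those that persist as possible background.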